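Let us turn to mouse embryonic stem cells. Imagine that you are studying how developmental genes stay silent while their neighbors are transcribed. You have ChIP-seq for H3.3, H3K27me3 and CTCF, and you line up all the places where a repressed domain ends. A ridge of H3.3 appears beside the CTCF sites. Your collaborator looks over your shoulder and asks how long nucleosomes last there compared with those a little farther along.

Most of you would answer that they last less time, because H3.3 marks turnover. But a correlation across a genome can reverse within one class of site. In fly cells, low-salt H3.3 and newly made histones rise together at GAGA factor sites. At dCTCF-bound domain edges, H3.3 rises while new-histone labeling falls. How could that be? Abundance depends on which variant goes in and how long it stays, so a slowly replaced nucleosome that favors H3.3 might make a peak. That explanation is untested.

Does the reversal happen in mice? Averages from one fly line cannot tell us, so you have to check. Pulse-label new histones in your stem cells and map them alongside nucleosome density. Point every edge the same way, separate those with CTCF within a kilobase, and keep CTCF sites elsewhere for comparison. Confirm that active promoters label strongly. Now ask whether labeling under the ridge is above or below its flanks, allowing for occupancy. Until you know, tell your collaborator only that H3.3 is enriched.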